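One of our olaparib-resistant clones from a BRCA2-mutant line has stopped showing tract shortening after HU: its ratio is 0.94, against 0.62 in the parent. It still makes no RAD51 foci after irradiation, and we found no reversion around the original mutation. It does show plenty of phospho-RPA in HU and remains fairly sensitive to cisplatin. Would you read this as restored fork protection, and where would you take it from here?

Yes, restored protection without restored recombination is the best reading, though it may not explain the resistance. Phospho-RPA fits, because uncoupling exposes parental single-stranded DNA without any degradation, and cisplatin sensitivity fits because crosslink repair still needs recombination. Confirm the ratio in three experiments with untreated controls, washing out the second label before HU so continued incorporation cannot hide shortening.

A less likely reading is that the clone still degrades one nascent strand, while the other binds RPA and keeps the tract full length. In those repeats, treat permeabilised cells with or without S1 nuclease before spreading. Shortening that needs both HU and S1, and is rescued by mirin, suggests continuing degradation. S1 also cuts gaps, so confirm by staining for exposed nascent IdU without denaturation.

If protection holds, my first suspect is reduced nuclease recruitment, as follows loss of PTIP, MLL3/4 or CHD4 for MRE11, or EZH2 for MUS81. Next is reduced fork reversal through loss of SMARCAL1, ZRANB3 or HLTF, which removes the substrate for degradation.

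To separate these quickly, measure fork speed in 25 to 50 nM camptothecin. Slowing depends largely on reversal, so a clone that slows less than its parent suggests a reversal defect. Normal slowing with less MRE11 at stalled forks, measured by EdU proximity ligation, favours recruitment. Blot for the candidates, falling back on RNA and exome sequencing if nothing stands out.

Alongside this, check for ABCB1 efflux by repeating the olaparib curve with tariquidar, since efflux would also leave cisplatin sensitivity intact. PARP1 and PAR blots will screen for PARP1 or PARG loss.

The decisive experiment is restoring whatever was lost. If degradation and olaparib sensitivity return together, you have a strong case. If only degradation returns, look at replication gap suppression with S1 nuclease fibres.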